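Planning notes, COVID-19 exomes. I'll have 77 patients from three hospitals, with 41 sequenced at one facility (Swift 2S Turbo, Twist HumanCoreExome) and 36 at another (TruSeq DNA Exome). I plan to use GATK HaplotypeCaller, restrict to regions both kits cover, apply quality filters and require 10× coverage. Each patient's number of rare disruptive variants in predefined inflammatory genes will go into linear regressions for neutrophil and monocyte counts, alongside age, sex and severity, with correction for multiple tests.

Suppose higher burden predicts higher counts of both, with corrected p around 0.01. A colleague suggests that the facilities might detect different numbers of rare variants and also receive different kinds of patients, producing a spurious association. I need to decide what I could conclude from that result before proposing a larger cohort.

A variant must survive library preparation, capture, alignment and filtering to enter the tally. Enzymatic fragmentation can introduce false variants, while uneven capture loses real ones, and some heterozygotes still escape at 10×. Shared regions and quality filters reduce these differences, but some facility effect on burden is plausible.

To create an association, however, facility must also predict cell counts after adjustment for age, sex and severity. With 77 patients, a corrected p of 0.01 implies a partial correlation of roughly 0.3 to 0.4. Facility alone would need correlations of about 0.6 with both burden and counts, meaning gaps exceeding one standard deviation in each. Referral patterns or steroid use could shift counts, but two such large gaps together are unlikely after these precautions. Some inflation is more credible than a wholly spurious result.

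The result would support a preliminary association between burden and both counts, enough to justify a larger cohort, without establishing causation. The two counts are correlated, so they are not independent confirmations. Adding facility and hospital to the models, and comparing slopes within each facility, would test the colleague's suggestion directly. The association will most likely persist, although a slope collapsing towards zero would undermine it.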